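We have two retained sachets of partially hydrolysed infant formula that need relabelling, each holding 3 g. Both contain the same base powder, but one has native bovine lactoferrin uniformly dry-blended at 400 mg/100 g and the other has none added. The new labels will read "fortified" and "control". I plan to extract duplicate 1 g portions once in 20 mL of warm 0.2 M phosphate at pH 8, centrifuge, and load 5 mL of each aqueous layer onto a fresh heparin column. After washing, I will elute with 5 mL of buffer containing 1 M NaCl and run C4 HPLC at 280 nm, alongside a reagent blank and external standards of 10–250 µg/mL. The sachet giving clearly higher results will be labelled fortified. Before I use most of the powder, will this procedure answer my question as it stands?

Your fortified powder contains 4 mg of lactoferrin per gram, so the extract will hold at most about 200 µg/mL. Loading 5 mL and eluting in 5 mL keeps that concentration, near the top of your standards and twenty times the lowest. A single extraction may leave some behind, but even 10% recovery would be measurable.

The hydrolysis would matter if it had cut up the protein you want to detect. Here, though, native lactoferrin was blended into finished dry powder, and the processing enzymes are normally inactivated by heat before drying. Any lactoferrin surviving from the original milk should be scarce and equal in both sachets. Ordinary warm extraction is also well short of the heating that denatures it.

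The strong phosphate helps free lactoferrin from other milk components, but its ionic strength also weakens binding to heparin. Could your protein run straight through? Lactoferrin has a very basic region that binds heparin unusually tightly, even at pH 8, which is why you elute with so much salt. It should be retained while most milk proteins pass. The hydrolysate's peptides greatly outnumber it, but short fragments generally bind far more weakly, especially in this buffer. Your load of 1 mg is modest for a typical heparin column, and losses would have to be nearly complete to hide the difference.

Some peptides might reach the eluate and absorb at 280 nm. The C4 separation should resolve most from intact lactoferrin, and any overlap will appear in both samples because the base is identical. Fresh columns prevent carryover during cleanup, and uniform blending makes each 1 g portion representative. An imperfect recovery would matter for certifying the content, but you only need to rank two sachets.

Yes, the procedure will answer your question as it stands, and I am very confident of that. Expect a substantial lactoferrin peak in both portions from one sachet and little or none from the other. Go ahead and label the higher one fortified, which leaves you about 1 g of each.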